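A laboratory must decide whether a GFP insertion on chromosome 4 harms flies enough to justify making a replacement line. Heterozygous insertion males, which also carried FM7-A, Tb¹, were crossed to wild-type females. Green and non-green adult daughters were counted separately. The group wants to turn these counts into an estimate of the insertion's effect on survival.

Begin with the sperm. FM7-A is an X;4 translocation, so each father's other fourth must be the unmarked one carrying his indispensable X tip and rDNA. Let t be the fraction of daughter-producing sperm that carry GFP instead. The resulting daughters have relative survival v from lacking one X tip, multiplied by w from the insertion. Therefore, green/non-green = tvw/(1 − t). Reading this ratio as w assumes t = 0.5 and v = 1, and neither is assured. These counts cannot isolate w. Repeat the cross with normal-X fathers whose other fourth comes from a wild-type stock before replacing anything.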